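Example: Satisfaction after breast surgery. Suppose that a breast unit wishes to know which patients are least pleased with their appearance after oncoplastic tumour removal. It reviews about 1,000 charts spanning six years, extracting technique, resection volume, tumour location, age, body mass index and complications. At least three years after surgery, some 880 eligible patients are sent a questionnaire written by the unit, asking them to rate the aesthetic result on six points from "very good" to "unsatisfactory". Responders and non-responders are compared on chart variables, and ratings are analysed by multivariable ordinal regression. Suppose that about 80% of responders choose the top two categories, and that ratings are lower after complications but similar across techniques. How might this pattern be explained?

I start with how much information the ratings hold. If roughly two-thirds of 880 patients reply, I have about 590 answers, with 470 in the top two categories and 120 below. Could the scale have saturated? Ordinal regression still distinguishes "very good" from "good", and the complication effect shows that ratings can move. With 100–200 patients per technique, differences of roughly 10–15 percentage points should be detectable, although rare techniques remain uncertain.

I also wonder whether unhappy patients stayed silent, which chart comparisons cannot fully exclude. If only 60% of non-responders were pleased, overall satisfaction would fall to about 73%. That lowers the headline figure, but erasing the complication association would require strongly selective response.

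Then I consider that surgeons match technique to breast and tumour. Adjustment for volume and location captures only part of that choice, so similar ratings needn't mean that the operations are interchangeable.

My reading is that appropriately chosen techniques usually give a pleasing result, while necrosis, infection or delayed healing leave scars and asymmetry that persist beyond three years, perhaps also colouring patients' memories. Patients with complications are the least pleased group, and I would focus prevention and follow-up there.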